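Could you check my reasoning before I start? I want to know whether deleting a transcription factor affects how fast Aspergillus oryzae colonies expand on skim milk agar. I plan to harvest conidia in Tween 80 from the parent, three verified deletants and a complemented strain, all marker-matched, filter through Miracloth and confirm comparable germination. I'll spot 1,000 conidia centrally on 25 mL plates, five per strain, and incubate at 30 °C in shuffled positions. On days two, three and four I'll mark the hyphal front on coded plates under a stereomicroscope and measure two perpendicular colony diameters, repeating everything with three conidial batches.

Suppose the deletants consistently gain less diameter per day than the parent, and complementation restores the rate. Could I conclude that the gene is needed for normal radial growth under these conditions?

The quantity being measured is the advance of the hyphal front, so the first question is whether anything else on skim milk agar could pass for that edge. Aspergillus oryzae secretes proteases that clear casein, and a transcription factor deletion could shrink the cleared zone without slowing the hyphae. Reduced conidiation could likewise make a colony look smaller by narrowing its coloured centre. Either might mislead in a photograph, but a stereomicroscope distinguishes hyphae from both the halo and the sporulating zone. Milk opacity could obscure the finest tips, although a roughly constant missed margin would cancel between successive measurements.

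A gene with no role in extension could also produce small colonies if its deletion delayed germination or reduced the viable inoculum. Here, filtered conidia are counted, germination is checked, and the comparison uses diameter gained between days two and four, which largely removes differences in starting time. The two daily intervals would also expose a lingering lag. Equal agar volumes and shuffled positions make systematic differences in nutrient supply, drying or temperature unlikely.

Poor casein digestion might slow the deletants by limiting their nutrition. That would explain a real reduction in expansion on this medium, so it would threaten only a broader claim about growth on all substrates. Similarly, diameter does not measure biomass, since colonies can spread thinly or grow densely, but the proposed conclusion concerns radial growth alone. Marker effects and unrelated mutations acquired during transformation are addressed by the matched markers, three verified deletants and restoration by complementation.

None of these alternatives is likely to reproduce the whole predicted pattern, so the experiment can go ahead as planned. If the deletants consistently gain less diameter per day and complementation restores the rate, it can be concluded with high confidence that the gene is needed for normal radial growth on skim milk agar at 30 °C. The risk of that reading being misleading is low.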